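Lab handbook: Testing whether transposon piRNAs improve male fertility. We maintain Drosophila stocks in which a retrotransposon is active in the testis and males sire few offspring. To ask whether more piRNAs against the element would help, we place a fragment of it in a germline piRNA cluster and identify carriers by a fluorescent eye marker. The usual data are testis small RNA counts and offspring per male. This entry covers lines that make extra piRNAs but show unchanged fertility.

1. Withhold the verdict while the marker is present. Its strong promoter may yield RNAs that appear in libraries but do not function. Deeper sequencing and additional matings cannot rule that out.

2. Excise the marker, which is the decisive step. Use Cre on loxP-flanked cassettes and then breed Cre out. Edit or rebuild other alleles. Confirm marker loss and fragment retention by PCR.

3. Rescore parental, marked and excised lines in matched backgrounds. Masking has been seen with only one construct, so this comparison establishes whether it applies here.

4. Resequence testes, examining the host cluster too, because insertion can reduce its output. An unmarked empty insertion controls for that.

5. Raise the same piRNAs from their native source to obtain evidence independent of the construct. Accept Kipferl loss for this purpose only if replicated sequencing shows them rising in testes of the tested genotype. Ovary data do not suffice, and effects on other repeats prevent it from standing alone.

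6. If the excised line overproduces the piRNAs without improving fertility, record a negative for that dose and stock only.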